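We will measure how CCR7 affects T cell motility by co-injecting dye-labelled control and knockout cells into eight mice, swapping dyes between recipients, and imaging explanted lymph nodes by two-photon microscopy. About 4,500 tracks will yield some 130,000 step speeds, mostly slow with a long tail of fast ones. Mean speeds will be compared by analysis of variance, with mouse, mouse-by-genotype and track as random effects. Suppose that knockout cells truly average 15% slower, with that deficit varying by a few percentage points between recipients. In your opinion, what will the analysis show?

The obvious expectation is a clear genotype effect, with knockout cells about 15% slower. Both populations share each lymph node, so differences in temperature and explant condition largely cancel, and swapping dyes balances labelling effects.

The long tail of fast steps could raise doubts, because analysis of variance assumes normal errors. To mislead, however, the skew would have to persist in the averages being compared, as it can with few observations or a handful of enormous values. Here each genotype in each mouse contributes roughly 280 tracks and 8,000 steps, and cell speeds are physically bounded. Those averages will be close to normal. Skew also does not bias the estimated mean, although the mean will exceed the median.

Treating 130,000 steps as independent would exaggerate precision, but the track and mouse-by-genotype terms prevent that. Genotype is effectively tested against its variation across eight mice, with about seven degrees of freedom.

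As a rough estimate, if track means vary by 40%, sampling adds three to four percentage points of noise to each mouse's deficit. Combined with a few points of real variation, that gives a standard error of around 1.5 to 2 points overall, far smaller than the effect.

The straightforward expectation holds. The analysis should show knockouts about 15% slower, with a 95% confidence interval of roughly 11–19% and a p value very likely below 0.001.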